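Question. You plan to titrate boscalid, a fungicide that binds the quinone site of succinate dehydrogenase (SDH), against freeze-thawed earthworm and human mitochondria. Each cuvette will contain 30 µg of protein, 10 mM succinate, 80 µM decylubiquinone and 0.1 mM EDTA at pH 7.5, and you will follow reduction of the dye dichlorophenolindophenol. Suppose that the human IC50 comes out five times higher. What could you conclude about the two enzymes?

Model answer. The assay supplies a substance that needs the same site as the compound being tested. Whenever two things depend on limited space, each looks less effective than it would alone. Enzymes anchored together on yeast fat droplets, for example, can yield less product than the best one anchored singly, probably because the surface runs short.

Here the space is the quinone pocket, and decylubiquinone keeps boscalid out of it. For simple competition, IC50 = Ki × (1 + [Q]/Km), so both values will be inflated, by uncertain amounts that depend on each enzyme's Km for quinone. Equal protein also need not mean equal activity. The fivefold gap would therefore not establish that the human enzyme is less sensitive.

The comparison should use only the membranes' own quinone. Adjust both preparations to similar uninhibited SDH activity and measure succinate:cytochrome c reductase. With cyanide and rotenone present, preincubate with 10 mM succinate and then boscalid, add 50 µM oxidized cytochrome c, and read at 550 nm. Because this route includes complex III, repeat with 20 mM glycerol-3-phosphate, which bypasses SDH. A much higher IC50 there assigns the inhibition to SDH.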